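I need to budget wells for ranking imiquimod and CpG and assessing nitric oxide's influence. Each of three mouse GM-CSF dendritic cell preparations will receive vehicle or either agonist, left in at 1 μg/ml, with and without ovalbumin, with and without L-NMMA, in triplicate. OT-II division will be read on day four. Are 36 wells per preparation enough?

Batch variation is the usual concern, but every preparation receives every treatment.

What bothers me is having just one blockade and a downstream readout. An alternative mechanism can hold that readout steady however often I replicate. Deleting a bacterial restriction–modification locus can unleash another nuclease, so incoming DNA still perishes and the locus looks idle.

My other barrier, already induced by these agonists, is prostaglandin E2. Inhibiting nitric oxide synthase will barely rescue division, and I would underrate nitric oxide.

I need four arms from setup: solvent, 40 μM L-NMMA, 10 μM indomethacin against cyclooxygenase, and both. That makes 72 wells per preparation, with responses normalised to antigen alone within each arm. I'll also save uninhibited supernatants for nitrite and prostaglandin E2, since lower levels and weaker suppression may predict adjuvant performance better than rescued division. That link is tentative, so the final ranking waits for day-eleven mouse counts.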